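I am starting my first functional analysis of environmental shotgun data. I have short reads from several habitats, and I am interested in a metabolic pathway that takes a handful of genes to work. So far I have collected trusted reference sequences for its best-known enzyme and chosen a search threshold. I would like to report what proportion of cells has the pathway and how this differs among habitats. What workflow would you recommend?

Genes that are all required for one pathway, and used only by it, occur in the same cells, so their corrected read counts should match. Use that as your control. Your enzyme alone could read ten times too high or trend backward, probably because short pieces of other proteins pass even well-tuned thresholds.

Pick three or more such genes and verify that reference genomes carry them together. Search them individually. Divide each gene's hits by its length and its average copies per carrier, then by the mean length-adjusted count of several universal single-copy genes.

Next, ask whether the estimates match within each sample, given counting noise and single-copy scatter. Ask also whether their best hits belong to the same lineages, and recount using only those that every gene supports. Follow up excess hits with a stricter identity cutoff and a general database search.

Report a habitat difference only when every partner shows it. If they remain apart, give all the numbers and tentatively favor the lower, taxonomically reasonable ones, checking that sparse references have not depressed them.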